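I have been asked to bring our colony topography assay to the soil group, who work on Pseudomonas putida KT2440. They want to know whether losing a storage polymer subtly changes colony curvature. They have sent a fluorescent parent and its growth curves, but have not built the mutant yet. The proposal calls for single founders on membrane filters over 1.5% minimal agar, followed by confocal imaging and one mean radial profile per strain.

This organism swims, and hard agar underneath a filter is no guarantee that it will stay put. In E. coli, movement on filters produces skewed, inconsistent colonies that blur radial averages. I will request a flagellin deletion, ΔfliC, with adhesin genes untouched. I am extrapolating from K-12, so I will compare it with wild type after a day, looking for circular outlines and profiles that agree across directions and replicates. If it passes, it becomes both the control and the mutant's parent. Our conclusions will then exclude architecture that needs flagella.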